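When you test whether a bacterium must synthesize a cofactor to multiply somewhere, the preculture can decide the answer. In mouse bone marrow-derived macrophages, Listeria monocytogenes menD and menF mutants, which cannot make menaquinone, multiply normally for several hours after growth in rich broth. After growth in minimal medium with limiting menaquinone, their multiplication is impaired. A short assay using only the usual rich-broth inoculum misses this defect and invites you to conclude that the cofactor is dispensable or supplied by the host. A defect in broth is no safeguard, since these mutants grow poorly in aerated brain heart infusion.

The likely explanation is that cofactor carried over from broth sustains a few doublings, although overnight limitation could instead leave cells generally unfit. Either way, one preculture gives an incomplete answer.

With these Listeria mutants, expect the effect and include a limited inoculum. They cannot grow in minimal medium without menaquinone, so one way is to grow them overnight with 25 ng/ml. For an add-back control, one option is 50 μg/ml menaquinone supplied to the infected cells. For other cofactors, species or environments, the effect is not established, so run the comparison below before trusting normal growth in a short assay, choosing doses for your organism.

Ordinary preculture is enough when the mutant already shows a clear defect and you only need to know whether the gene matters. The menD and menF mutants are severely attenuated without depletion in multiday fibroblast plaque assays and mouse infections. It is also enough when a mutant keeps pace with wild type for so many generations that any starting store must have been diluted away.

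To make the comparison, grow mutant and wild type in rich broth, in defined medium with ample cofactor, and in the same medium with limiting cofactor. Inoculate equal viable counts, with and without add-back. Calculate growth from a count taken after entry, because menaquinone-limited Listeria mutants invade slightly less well, and poor entry would otherwise count as poor replication.

If the mutant also fails after ample supply, or add-back does nothing, investigate the medium, starvation damage, cofactor delivery or a missing pathway intermediate. If only the limited mutant fails and add-back rescues it, report a requirement that depends on prior cofactor supply.

Before interpreting a few hours of normal growth as dispensability or host supply, repeat the assay with cofactor-limited cells alongside an add-back control.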